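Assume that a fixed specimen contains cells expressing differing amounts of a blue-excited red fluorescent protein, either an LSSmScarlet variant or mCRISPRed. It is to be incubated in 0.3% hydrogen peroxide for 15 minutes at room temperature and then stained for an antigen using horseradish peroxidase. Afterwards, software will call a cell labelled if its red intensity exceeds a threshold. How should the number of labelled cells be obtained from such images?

Begin with one cell whose signal above background is S. Processing leaves a fraction r, and the software detects the cell only if rS exceeds the threshold T. The final count therefore includes only cells that started above T/r. Halving r doubles the brightness a cell needs, and as r approaches zero, every cell disappears.

Taking the final count at face value assumes that r is near one. For purified proteins in phosphate-buffered saline (PBS), this peroxide treatment gives an r of essentially zero for LSSmScarlet, LSSmScarlet2 and LSSmScarlet3, and about one half for mCRISPRed. Those values cannot simply be assigned to fixed specimens, where the effect has yet to be pinned down.

A final image alone cannot separate low S from low r, so you need an earlier image. Washing and imaging can also cost signal, so you need a buffer control. The procedure follows from these two needs.

1. Image two spare fixed samples that express the reporter.
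2. Give one the intended block and the other PBS for the same time.
3. Wash both and image the same cells at identical settings.
4. Calculate r = (intensity after − background after) / (intensity before − background before), and count detectable cells at both times.

If the samples keep signal and cells equally well, retain the block and confirm once through the entire stain.

If peroxide costs more, first try dropping the block and using a far-red dye-conjugated secondary antibody. This removes peroxide at the price of amplification. If you need amplification by tyramide, a label that peroxidase deposits, pilot it unblocked. Include a sample with tyramide but no peroxidase conjugate to expose endogenous background. Measure r for the tyramide step too, since its buffer typically holds about 0.0015–0.003% peroxide.

Where the block is indispensable, you can try an antibody against the reporter after confirming that it works on peroxide-treated material. Otherwise, count labelled cells in images taken before blocking and align them with the stained images.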